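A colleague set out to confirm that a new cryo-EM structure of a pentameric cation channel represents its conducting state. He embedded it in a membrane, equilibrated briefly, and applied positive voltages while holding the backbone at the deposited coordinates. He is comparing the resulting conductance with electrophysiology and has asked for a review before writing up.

Even a perfect match would leave this calculation unconvincing. The restraints protect the pore, but they also lock the extracellular domain, whose lateral passages may be too narrow to supply ions. Outward current can then look right while inward current falls severalfold short.

The main revision is to let the protein relax before fixing it. He should ease off the backbone restraints and run about four independent microsecond trajectories at zero voltage, keeping the agonist weakly tethered. Brief equilibration misses these slow changes. Once domain RMSDs, hydration and passage radii stabilize, he should select at least two representative, still-open frames without knowing their currents.

Each frame then becomes its own backbone reference at 5 kcal/mol/Å², with the original setup as a control. Triplicate 150 ns runs at 0, ±100 and ±250 mV give currents as net charge per time. He should report both slopes and their ratio against experiment, since the correction is sparsely tested and may be incomplete.

If the released pore collapses, restraining only the pore during relaxation is a reasonable but untested alternative.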